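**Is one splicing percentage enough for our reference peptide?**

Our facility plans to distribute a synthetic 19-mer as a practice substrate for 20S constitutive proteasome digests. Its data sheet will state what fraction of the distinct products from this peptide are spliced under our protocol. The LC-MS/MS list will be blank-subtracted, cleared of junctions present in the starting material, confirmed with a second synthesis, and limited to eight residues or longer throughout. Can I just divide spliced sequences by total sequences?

**Best answer:** Your data sheet describes the 19-mer itself, and that makes the simple division correct.

Pooling causes trouble when a short peptide is used to predict what a protein would give. Products retaining the substrate's first or last residue score as spliced about half the time, while internal ones do so about one time in eight. A short peptide has proportionally far more of the former, so its overall figure exaggerates protein splicing. Someone making that extrapolation needs to report the two groups separately.

Your users will digest this very molecule, with these very ends. Its end-containing products belong in the answer, in whatever proportion they occur. The other usual concern is that digested synthesis impurities can pass for spliced products, and your junction filter and second synthesis already address it. A result approaching one half would be ordinary at this length.

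Divide the unique spliced sequences by all unique sequences on your cleaned list, and print that value as the spliced share of distinct products from this peptide.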